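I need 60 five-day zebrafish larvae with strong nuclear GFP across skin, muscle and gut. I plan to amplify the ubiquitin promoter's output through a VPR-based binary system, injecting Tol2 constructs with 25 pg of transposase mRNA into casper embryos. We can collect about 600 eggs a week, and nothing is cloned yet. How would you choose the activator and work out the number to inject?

Your amplifier is itself a protein that many tissues must put up with for five days. Two such proteins can be equally effective and very unequally tolerated, so neither familiarity nor signal strength tells you the final yield.

Gal4-VPR and QF-VPR are just such a pair. Both light up reporters within hours, but under your conditions 15 pg of the Gal4 plasmid kills practically everything by day five, while most QF-VPR embryos survive. The reason is unknown. With Gal4, you could spend all 600 eggs and have nothing worth imaging.

Clone QF-VPR with a QUAS reporter. Try 1, 3, 7.5 and 15 pg, with transposase, on roughly 100 embryos each, drawn from three clutches. On day five, find the fraction of those injected that are both normal and bright. If it were a quarter, you would inject 240 plus a margin. If it approaches zero, revise the dose or promoter instead of scaling up.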